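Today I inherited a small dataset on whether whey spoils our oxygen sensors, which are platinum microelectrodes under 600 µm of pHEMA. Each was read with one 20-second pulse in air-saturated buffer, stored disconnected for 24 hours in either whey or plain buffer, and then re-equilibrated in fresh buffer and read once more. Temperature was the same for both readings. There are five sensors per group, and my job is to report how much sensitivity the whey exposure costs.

Could anything be hiding part of the loss? With this coating, pulsing every few minutes for many hours can push the current upward and offset fouling. That would matter if the sensors had been logging during the soak. These were disconnected and received just two pulses apiece, so there was no accumulation of pulses to mask anything. A straightforward before-and-after comparison will do.

I will take the mean current magnitude over the closing 5 seconds of each pulse. For every sensor, the percentage loss is 100 × (before − after) / before. Using each sensor as its own reference removes differences in starting sensitivity.

Next I will subtract the mean loss in plain buffer from the mean loss in whey, which accounts for changes due to soaking alone. I will show all ten values and give a Welch confidence interval for the difference.

Any clear extra loss can be reported as the effect of whey, consistent with fouling. The conclusion will cover one day's exposure of this particular coating.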